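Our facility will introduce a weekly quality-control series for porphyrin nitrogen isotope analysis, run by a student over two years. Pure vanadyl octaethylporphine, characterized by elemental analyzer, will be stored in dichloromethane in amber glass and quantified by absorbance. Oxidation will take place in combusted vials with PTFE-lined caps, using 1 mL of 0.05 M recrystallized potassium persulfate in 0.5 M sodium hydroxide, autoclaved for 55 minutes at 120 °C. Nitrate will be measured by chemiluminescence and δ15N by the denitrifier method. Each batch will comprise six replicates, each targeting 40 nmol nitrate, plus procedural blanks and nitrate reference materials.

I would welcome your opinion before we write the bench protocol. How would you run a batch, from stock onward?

The oxidant budget determines how the stock should be handled. Each vial contains 50 µmol of persulfate. Your target requires 10 nmol of porphyrin, about 6 µg, whose complete oxidation consumes roughly 1 µmol. That is a comfortable excess, and 500 µmol of hydroxide easily covers the roughly 100 µmol of acid formed as persulfate decomposes.

Dichloromethane changes the picture. One microliter is about 16 µmol, so roughly 2 µL could in principle consume all the oxidant. The aliquot must therefore be dried completely.

Drying, however, leaves a pigment that is practically insoluble in aqueous alkali, while persulfate has a half-life of roughly minutes or less at 120 °C. Most oxidation must occur during warm-up and early in the hold, so the full 55 minutes will not rescue surviving crystals. Spread over a square centimeter, 6 µg forms a film roughly 50 nm thick, which should be far more accessible than a compact crust. Material dried above the reagent line may escape altogether, lowering yield and possibly shifting δ15N.

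Stock evaporation over two years is less troubling because it does not alter δ15N, and absorbance tracks concentration. A 1 nmol blank would be about 2.5% of the signal, which your procedural blanks can address.

For each batch, I would bring the stock to room temperature, measure a dilution by absorbance, and dispense six 10 nmol aliquots by glass syringe, with equal solvent volumes in the blanks. My one added precaution is to keep aliquots small, around 50 µL, and dry them completely under gentle argon as thin films below the reagent line. Then add fresh reagent, cap and autoclave promptly, measure nitrate yield, and run the denitrifier analysis against your references with blank correction. I am confident that residual solvent is a serious risk, and moderately confident that thin films will give full recovery.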